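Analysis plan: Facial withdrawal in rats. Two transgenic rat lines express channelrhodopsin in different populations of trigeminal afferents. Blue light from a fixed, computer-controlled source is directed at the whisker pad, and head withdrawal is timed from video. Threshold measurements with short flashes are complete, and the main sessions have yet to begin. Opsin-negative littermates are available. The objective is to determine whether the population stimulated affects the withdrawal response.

Waveform will be a within-animal factor with two levels, brief pulse and slow ramp. Pulses alone could understate a line difference because sudden illumination synchronizes afferent firing.

Ramps will follow I(t) = Imax × t/T, with T = 15 s, and terminate on withdrawal. A single Imax, piloted to give latencies near 1–2 s in the faster line, will apply throughout. Each rat will contribute a minimum of seven ramps, in counterbalanced order with pulses and separated by at least two minutes.

The two primary ramp outcomes will be each rat's median latency and its coefficient of variation (SD/mean). Both will be compared with the rat as the unit, because pooling trials confuses erratic individuals with differences between individuals. Nonresponses will be counted and censored at cutoff, and affected coefficients will be flagged. Cumulative distributions will be displayed by line and waveform.

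Quality checks will cover continuous illumination, drift across trials, and heating in opsin-negative littermates. The rationale comes from limited mouse work, so transfer to rats will be judged by comparing separation under the two waveforms.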